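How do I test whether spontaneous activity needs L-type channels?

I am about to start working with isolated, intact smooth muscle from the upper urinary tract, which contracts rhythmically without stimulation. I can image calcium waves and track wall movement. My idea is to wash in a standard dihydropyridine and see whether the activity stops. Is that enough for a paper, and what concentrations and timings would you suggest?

Use two dihydropyridines, because they can lead you to opposite conclusions. Put 1 µM isradipine on isolated mouse renal pelvis and detectable calcium waves are gone within minutes. Use 1 µM nicardipine and they carry on with much the same frequency and propagation, though they can weaken distally. Even at 10 µM, nicardipine does little to contractions, which isradipine reduces or stops. Other species and tissues won't necessarily follow suit, so make the comparison in yours.

1. Divide your preparations among nicardipine, isradipine, the T-type blocker TTA-A2 and vehicle. Give each preparation only one treatment and compare it with its own baseline. The two dihydropyridine groups matter most.

2. For contractions, record a baseline and then apply 1 nM, 10 nM, 100 nM, 1 µM and 10 µM. Wait ten minutes at each concentration before recording for five. Keep the vehicle group on the same schedule.

3. For imaging, collect ten minutes of baseline and twenty minutes at 1 µM. Measure how often waves occur and how far they travel.

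4. Track the wall too. Irregular contractions can continue at an isradipine concentration that leaves no visible waves, so a quiet calcium movie does not establish that the tissue is still.

5. Interpret TTA-A2 separately. In mouse pelvis, expect fewer waves with shorter travel at 1 µM, and no contractions at 10 µM. That argues for a T-type contribution, but says nothing definite about what isradipine acts on.

Then set the two dihydropyridines side by side. If each suppresses activity below 1 µM, write that your data support L-type dependence. If one does and the other doesn't, give the paper a description such as "isradipine-sensitive, nicardipine-resistant activity" and make no claim about which channel is responsible.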